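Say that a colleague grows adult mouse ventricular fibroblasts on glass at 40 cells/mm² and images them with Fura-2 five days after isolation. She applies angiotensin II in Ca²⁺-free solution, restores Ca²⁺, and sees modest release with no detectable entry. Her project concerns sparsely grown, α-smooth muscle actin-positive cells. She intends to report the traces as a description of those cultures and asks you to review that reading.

Traces like these arise in two stages: angiotensin II first releases stored Ca²⁺, and restoring external Ca²⁺ then reveals any entry. Sparse day 5 cultures on glass give weaker release than dense ones and no measurable entry. That is a problem when someone needs to study entry or generalizes to cardiac fibroblasts at large. Her subject, however, is the sparse, myofibroblast-like culture itself, so her plating suits her question. She should go ahead and report modest release and no measurable entry under her stated culture conditions.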